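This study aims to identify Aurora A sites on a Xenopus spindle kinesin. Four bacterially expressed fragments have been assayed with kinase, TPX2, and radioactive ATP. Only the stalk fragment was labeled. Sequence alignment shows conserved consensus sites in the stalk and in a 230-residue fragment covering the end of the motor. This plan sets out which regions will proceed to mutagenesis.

An unlabeled bacterial fragment can contain a shorter stretch that is phosphorylated efficiently, perhaps because the longer version misfolds. The frequency of this is unknown, so the motor region will be scored as unresolved. We will assay nested constructs, starting near 120 residues, with ends in loops and flanking sequence around each site. Reproducible, kinase-dependent labeling of any construct will advance its conserved sites with the same priority as the stalk's, whatever the intensity. Provisional exclusion will require negative results from short, soluble constructs. Positives will be checked in native kinesin.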